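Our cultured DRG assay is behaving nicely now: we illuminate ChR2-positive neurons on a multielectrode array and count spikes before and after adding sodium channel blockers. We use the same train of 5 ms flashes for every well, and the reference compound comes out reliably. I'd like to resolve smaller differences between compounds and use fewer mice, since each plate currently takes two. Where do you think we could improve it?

I'd start with the stimulus. A strong, fixed train can keep neurons firing despite partial block, hiding differences between compounds.

- Run a light intensity series in each well, then test where spike probability is about 50 to 70%. The shift in half-maximal intensity is often more sensitive than total spike count.
- Try trains of 20 pulses at 2, 10 and 20 Hz, about a minute apart, to reveal use-dependent block. Compare with vehicle, since ChR2 itself desensitizes.
- Extract first-spike latency and failures late in the train, which you can try on existing recordings.
- Add four or five cumulative concentrations per well, normalized to its own baseline, with time-matched vehicle wells and constant DMSO, ideally 0.1% or less. Use separate wells for slowly equilibrating compounds.
- Plate a 5 to 10 µL droplet over the electrodes on a laminin spot, and let cells attach before filling the well, keeping it humid. With ganglia from all spinal levels, this may get you to one mouse per plate.

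Pilot two or three densities, judging by responsive electrodes per well, then check whether the new protocol separates two close concentrations of your reference compound. If near-threshold responses drift, go back to stronger light and rely on frequency dependence. Spread every compound across at least three independent preparations, because extra electrodes don't replace biological replicates.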